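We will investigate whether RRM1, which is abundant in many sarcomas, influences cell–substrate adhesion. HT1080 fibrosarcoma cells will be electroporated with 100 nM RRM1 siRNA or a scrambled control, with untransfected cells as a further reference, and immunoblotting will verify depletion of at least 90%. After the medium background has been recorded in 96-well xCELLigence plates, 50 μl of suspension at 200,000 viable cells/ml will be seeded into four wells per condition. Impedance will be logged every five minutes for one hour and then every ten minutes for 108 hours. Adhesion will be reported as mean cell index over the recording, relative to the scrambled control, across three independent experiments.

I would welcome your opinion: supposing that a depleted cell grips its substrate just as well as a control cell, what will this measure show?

Cell index reflects how much of the electrode is covered, so it depends on cell number and spreading as well as tightness of attachment. Averaging it over 108 hours measures adhesion only if cell numbers remain comparable between conditions.

Here they will not. RRM1 is the large subunit of ribonucleotide reductase, which supplies the deoxyribonucleotides for DNA synthesis. Depleting it by 90% should strongly slow or arrest division, and some cells may die. Each well starts with 10,000 cells, and control HT1080 cells double roughly once a day or faster, so they should reach confluence within the first few days while depleted wells lag well behind. Arrested cells may enlarge, and knockdown may fade late in the run, but neither is likely to cancel that gap. Attachment and spreading take only a few hours, so nearly all of the average comes from the period when growth dominates. The scrambled and untransfected controls both proliferate normally, and replication will simply reproduce the bias.

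To measure adhesion, seed equal numbers of viable, already depleted cells and analyse roughly the first two to four hours. Confirm the result with a short wash-off assay that counts attached cells, and track proliferation separately.

As planned, the measure will most likely show a substantially lower mean cell index after RRM1 depletion, which would look like an adhesion defect even though each cell grips normally.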